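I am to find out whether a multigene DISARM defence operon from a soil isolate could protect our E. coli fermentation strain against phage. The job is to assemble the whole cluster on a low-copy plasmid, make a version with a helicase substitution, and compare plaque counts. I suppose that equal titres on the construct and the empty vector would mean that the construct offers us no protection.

Equal titres could also mean that I had cloned a broken copy. BrxL-mutant assemblies of the Acinetobacter sp. 394 BREX operon can come out of DH10B almost uniformly inactivated, while ER2683 gives intact ones. The host is the leading suspect there, though assembly quality might be to blame. Mine is a different system, so I should treat this as a reason to check, and I cannot assume that either strain suits it.

I need a host that holds my operon in working order. I will put the wild-type assembly directly into the fermentation strain, sequence several plasmids completely, and test intact ones for protection. Junction reads would leave most of the cluster unexamined. Once a host proves to maintain the active system, the helicase mutant assembly will go straight into it, and my stocks will stay there.

I will titre phage on wild type, mutant, helicase deletion and empty vector in three biological replicates, dividing the empty-vector titre by each test titre. I will report no construct as inactive until I have read its whole sequence.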